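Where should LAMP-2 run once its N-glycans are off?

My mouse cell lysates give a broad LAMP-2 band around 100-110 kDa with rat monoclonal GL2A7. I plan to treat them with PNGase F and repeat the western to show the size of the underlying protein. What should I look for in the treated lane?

Best answer: Expect a blank lane. GL2A7 has been reported to lose its signal after PNGase F, possibly because binding depends on a glycan. The protein should move to roughly 40-50 kDa, but seeing it requires an antibody validated on deglycosylated mouse LAMP-2. Try one against the unglycosylated cytoplasmic tail, checking which isoform it recognizes.

Results differ between labs, so test this yourself. Blot digested and enzyme-free mock samples with both antibodies. If GL2A7 detects only the mock while the tail antibody shows the shifted band, the protein survived and GL2A7 stopped recognizing it.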